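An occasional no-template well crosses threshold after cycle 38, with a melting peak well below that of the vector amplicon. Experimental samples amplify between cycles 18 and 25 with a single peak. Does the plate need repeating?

No, the plate is fine. A sporadic signal after cycle 38 with a much lower melting peak is almost certainly primer dimer. Contamination with vector template would melt at the same temperature as your real product.

Even your weakest samples come up at least 13 cycles earlier, equivalent to roughly an 8,000-fold difference at good efficiency, and their single peaks show no sign of dimer contributing. Analyze them as usual, and note the Cq and melting temperature of the affected blanks.

There's no need to change the assay unless you start measuring samples in the mid-30s. In that case, try lowering the primers to 100 to 200 nM or raising the annealing temperature by about 2°C, then recheck efficiency. I'd repeat a future plate with fresh reagents if a blank showed the vector's melting peak within about five cycles of your samples.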